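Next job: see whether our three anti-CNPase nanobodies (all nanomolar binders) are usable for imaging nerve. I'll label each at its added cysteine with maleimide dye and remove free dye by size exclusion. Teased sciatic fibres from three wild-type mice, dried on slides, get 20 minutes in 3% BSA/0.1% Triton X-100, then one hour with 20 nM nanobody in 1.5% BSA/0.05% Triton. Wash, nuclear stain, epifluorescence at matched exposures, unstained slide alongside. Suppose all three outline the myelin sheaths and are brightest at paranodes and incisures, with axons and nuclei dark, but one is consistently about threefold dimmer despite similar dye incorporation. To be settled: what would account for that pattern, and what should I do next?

The signal begins as dye attached to a cysteine. Size exclusion removes free dye, but leaves any labelled nanobody that has misfolded or been modified near its binding site. Similar incorporation therefore does not guarantee equal binding activity or fluorescence.

On the slide, the conjugate could partition into myelin lipid or bind another protein. To explain the images, however, that binding would have to give the same distribution for three nanobodies at only 20 nM in BSA and detergent, while sparing axons and nuclei. A shared dye could cause shared sticking, but would be expected to favour the lipid-rich sheath generally. Enrichment at paranodes and incisures matches the known concentration of CNPase in noncompact myelin, so artefact is unlikely.

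The target must also stay in place. No fixation is listed, so Triton could extract some lipid-anchored CNPase. Enough evidently remains to give the expected pattern, and a common loss would not readily make just one probe dimmer.

Finally, each nanobody must reach its epitope and remain bound through washing. At 20 nM, dissociation constants of 1 and 10 nM give roughly 95% and 67% equilibrium occupancy, well short of a threefold difference. Faster dissociation during washing could easily supply that difference, as could an epitope partly hidden by membrane or partner proteins, or altered by drying.

The likeliest reading is that all three detect CNPase and are usable, with the dim one having poorer epitope access or retention. The images alone cannot separate those causes. Take the two brighter probes forward, and titrate the third over roughly 5–200 nM with short and long washes. Rescue by shorter washing suggests dissociation, rescue by concentration suggests weak binding or a low active fraction, and a persistently low plateau suggests masking or dye quenching. Confirm specificity by co-staining with an established CNPase antibody and, if available, testing Cnp-null nerve.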